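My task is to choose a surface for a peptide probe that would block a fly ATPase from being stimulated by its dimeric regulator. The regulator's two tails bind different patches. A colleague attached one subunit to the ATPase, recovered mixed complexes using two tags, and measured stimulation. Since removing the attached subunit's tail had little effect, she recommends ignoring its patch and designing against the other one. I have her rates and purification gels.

I could end up ignoring the best target. Her gels establish composition at capture, but losing that tail's hold on the ATPase might later liberate the unattached subunit. Its homodimers would have both tails and could conceal the defect by stimulating in trans.

Before choosing, I need light-scattering masses across a size-exclusion run for each construct, at her assay temperature and in her buffer. I'll rule out that patch only if her mutant remains a single, correctly sized complex. Otherwise I'll test the opposite deletion. If that is intact and active, the supposedly unimportant tail suffices, and its patch needs blocking.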